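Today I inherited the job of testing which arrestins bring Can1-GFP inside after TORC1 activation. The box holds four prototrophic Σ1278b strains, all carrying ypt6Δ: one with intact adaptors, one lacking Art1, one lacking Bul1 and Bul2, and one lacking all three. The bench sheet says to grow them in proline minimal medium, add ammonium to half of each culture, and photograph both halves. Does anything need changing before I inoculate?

Proline would worry me if the trigger were cycloheximide, because that pairing can pull Can1 inside without any of these three adaptors and make the deletions uninformative. My trigger is ammonium, however, which acts through Bul1/2 in proline-grown cells. The ypt6Δ mutation will also stop internalised Can1 from slipping back to the surface.

I can follow the sheet as written. For each strain I will divide mean membrane fluorescence by mean internal fluorescence and compare the two halves. A deletion that prevents the drop identifies a requirement for the missing adaptors.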